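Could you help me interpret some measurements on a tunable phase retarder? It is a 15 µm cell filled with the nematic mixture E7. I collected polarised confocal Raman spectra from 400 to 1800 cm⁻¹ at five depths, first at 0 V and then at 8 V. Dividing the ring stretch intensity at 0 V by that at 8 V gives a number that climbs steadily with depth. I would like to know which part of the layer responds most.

That climb could be mostly optical. Switching changes the refractive index, distorting the focus and altering the collected signal differently at each depth, so simple division cannot cancel it.

Find an E7 band that stays constant as you rotate the laser polarisation on a uniformly aligned, untwisted cell. Try 625 cm⁻¹, which works for 5CB. Call its intensity N and the ring stretch S, then calculate R = (S_off/N_off)/(S_on/N_on) at every depth, including N's noise in the uncertainty. Only a trend remaining in R supports one region responding more.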